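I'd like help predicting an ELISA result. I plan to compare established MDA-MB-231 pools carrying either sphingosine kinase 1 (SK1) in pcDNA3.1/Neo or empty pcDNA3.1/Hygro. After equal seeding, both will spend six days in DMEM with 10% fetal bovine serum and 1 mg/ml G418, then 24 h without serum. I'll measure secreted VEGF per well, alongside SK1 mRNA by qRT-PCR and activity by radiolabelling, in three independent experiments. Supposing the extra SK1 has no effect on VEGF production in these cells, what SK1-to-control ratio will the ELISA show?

The two vectors carry different resistance markers, yet both pools are going into G418. The Neo cassette protects the SK1 cells, but hygromycin phosphotransferase does not inactivate G418, so your controls are unprotected. At 1 mg/ml, a full selection dose for MDA-MB-231, six days should kill most of them and leave the survivors with impaired protein synthesis. Meanwhile, the SK1 pool will go through several doublings.

VEGF per well depends on how many healthy cells are present during the final 24 h, and equal seeding a week earlier will no longer ensure that these match. Even if SK1 has no effect on VEGF production, the ratio will therefore be far above 1, as a rough estimate tenfold or more. If the control falls below the detection limit, you won't be able to calculate a ratio at all. VEGF released earlier by dying cells will mostly be discarded at the change to serum-free medium.

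All three experiments would repeat this artefact, and higher SK1 mRNA and activity would only make it look more convincing. Normalising to cell number would not rescue a comparison between healthy and dying cells.

Maintain each pool in its own antibiotic, then omit both drugs from seeding onwards, or better, make an empty pcDNA3.1/Neo control pool. Express VEGF per viable cell at harvest, since SK1 may affect growth. Under your assumption, that ratio should be about 1.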